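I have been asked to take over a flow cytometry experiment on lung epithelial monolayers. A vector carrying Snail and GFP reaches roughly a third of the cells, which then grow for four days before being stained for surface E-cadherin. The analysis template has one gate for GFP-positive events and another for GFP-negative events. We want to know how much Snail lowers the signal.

My two gates separate cells that spent four days sharing junctions and medium. If the negatives respond by losing more E-cadherin than the expressers, comparing gates would make Snail appear to raise it.

I therefore need separate GFP-only wells, matched for density and delivery efficiency. For each independent experiment, I will subtract the control's mean intensity from the Snail culture's mean three times: for all live cells, for positives and for negatives. I will report the whole-population difference first, then say which gate carries it.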